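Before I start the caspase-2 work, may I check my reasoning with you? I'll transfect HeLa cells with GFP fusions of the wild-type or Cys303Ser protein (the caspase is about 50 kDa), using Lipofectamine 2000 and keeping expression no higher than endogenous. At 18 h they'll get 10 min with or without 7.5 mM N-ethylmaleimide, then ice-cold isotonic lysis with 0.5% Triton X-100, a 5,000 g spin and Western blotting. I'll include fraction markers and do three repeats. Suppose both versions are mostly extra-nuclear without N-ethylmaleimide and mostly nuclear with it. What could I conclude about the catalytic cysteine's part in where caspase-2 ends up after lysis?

Detergent fractionation works best for proteins anchored to chromatin or the lamina, because it relies on nuclear proteins staying put once membranes dissolve. A soluble protein need not do so, and caspase-2 could be nuclear in life yet reach the supernatant during lysis. The question is properly limited to where it ends up afterwards, so that possibility does not undermine the comparison.

The tag deserves consideration, since GFP takes the protein from about 50 to about 77 kDa, which would slow passage through intact nuclear pores. To spoil the experiment, however, it would have to trap the fusion or create the response to N-ethylmaleimide. Trapping is contradicted by both fusions being mostly extra-nuclear without treatment, and Triton-stripped nuclei are poor size filters anyway. A response created by GFP is unlikely, and endogenous caspase-2, resolved by size on the same blots, provides a direct check.

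The mutant might also be carried along by endogenous wild-type caspase-2. That would require most of the mutant to sit in stable mixed complexes. Caspase-2 is largely monomeric in unstressed cells, so this is unlikely to explain a wholesale shift at modest expression.

Provided that the markers separate properly and the intact fusion band is scored, the conclusion is that Cys303 is not required either for extra-nuclear recovery without N-ethylmaleimide or for nuclear recovery with it. Alkylation of that cysteine therefore does not explain the shift, and the fusion's own catalytic activity is dispensable. Consistent with this, removing the thiol does not itself mimic treatment. The relevant target is presumably another cysteine, in caspase-2 or in another protein. A small quantitative contribution from Cys303 remains possible, and location before lysis would need imaging of intact cells.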